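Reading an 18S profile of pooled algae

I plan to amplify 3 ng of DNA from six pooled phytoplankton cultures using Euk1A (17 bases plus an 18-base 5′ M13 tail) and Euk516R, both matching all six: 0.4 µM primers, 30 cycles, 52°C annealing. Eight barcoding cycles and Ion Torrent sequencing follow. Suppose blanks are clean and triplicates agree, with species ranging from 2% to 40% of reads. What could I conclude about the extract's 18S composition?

Follow one 18S molecule through the tube. At the first annealing, only the 17 matching bases of Euk1A pair with it, while the M13 tail hangs free. Its later copies carry the tail's complement and bind the whole primer, equally for all six species. To skew the profile, the tail would need to pair or fold differently with different templates, mainly in the opening cycles. With matching sites and permissive annealing at 52°C, that is unlikely to matter much.

The sequence between the primers matters more, because each copy must melt and be fully extended every cycle. A GC-rich or strongly folded molecule can lag repeatedly and reproducibly. As a rough illustration, a 5% shortfall in amplification factor over 25 effective cycles gives a three- to fourfold deficit. Late in the reaction, abundant products also reanneal, tending to flatten differences. Such effects could reorder neighbours, but would need to be much stronger to create your whole twentyfold range.

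Finally, the molecule reaches templating as a roughly 560-base insert plus tails and adapters. That is long for standard Ion Torrent chemistry, so check that your kit supports it and trim to a shared length, since demanding full-length reads could discard species unevenly.

You could conclude that all six species are represented and that the 40% species very probably contributes more 18S copies than the 2% species. Treat the percentages as semi-quantitative, with differences of a few fold unresolved unless calibrated by digital PCR or a known template mixture. They describe gene copies in the extract, which need not track cell numbers.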